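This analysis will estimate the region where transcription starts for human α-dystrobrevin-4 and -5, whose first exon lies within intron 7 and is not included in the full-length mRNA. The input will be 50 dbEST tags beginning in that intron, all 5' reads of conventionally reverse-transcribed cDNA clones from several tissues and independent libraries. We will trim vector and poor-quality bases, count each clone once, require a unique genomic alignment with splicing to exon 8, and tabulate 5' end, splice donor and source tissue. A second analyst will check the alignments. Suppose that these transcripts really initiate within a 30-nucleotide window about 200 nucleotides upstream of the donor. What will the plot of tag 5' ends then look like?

I'm using cDNA ends to stand in for RNA ends, so what separates the two? Conventional cloning doesn't select for the cap. Reverse transcriptase can stop early, second-strand synthesis loses some terminal bases, and trimming removes more. All of these move an end downstream, so pooling libraries won't cancel them.

How large is the shift? Every accepted tag has already reached the first exon, leaving at most about 200 nucleotides to copy. If the enzyme falls off roughly once per kilobase or two, only about 10–20% of those copies will stop in that stretch. Most should finish, then lose a few to a few tens of bases in cloning and trimming. Flattening the cluster would take far heavier losses.

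Could a shared stall on a longer RNA create a false peak? RNA structure would recur across libraries, so their agreement doesn't exclude it. But the full-length mRNA lacks this exon, and requiring splicing to exon 8 excludes its unspliced precursor. Given the stated initiation window, a stall would have to lie within the short first exon and stop most copies to displace the main peak. Nothing here suggests one that strong.

I'd expect most of the 50 ends to cluster in or just downstream of the true window, roughly 150–210 nucleotides before the donor, with a fairly sharp upstream edge and a thinner tail towards the donor. Essentially none should lie upstream of the window. I'd use that upstream edge to locate the start region to within a few tens of nucleotides.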